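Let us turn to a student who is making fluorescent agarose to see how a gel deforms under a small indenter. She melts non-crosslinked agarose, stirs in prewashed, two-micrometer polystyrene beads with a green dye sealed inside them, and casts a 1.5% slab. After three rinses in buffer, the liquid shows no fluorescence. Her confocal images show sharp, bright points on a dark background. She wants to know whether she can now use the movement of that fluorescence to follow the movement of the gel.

Images like hers arise because the agarose network sets around particles much larger than its pores. Each bright point is a trapped bead, and it travels with the gel around it.

Now, there is a kind of fluorescent agarose for which three clean rinses would tell you very little. If you react dissolved dye with the polymer itself, unreacted molecules can linger for weeks and supply much of the signal. That material needs dissolving in DMSO, precipitation and an overnight soak in acetone, followed by a photobleaching test for mobile dye.

But where is her dye? It is sealed in plastic, and the agarose never met a dye solution. There is no leftover coupling reagent to extract, and acetone would attack her beads.

So her rinses are enough, and she can proceed normally. She records a reference stack, lowers the indenter and records another. She then locates the beads in both stacks, subtracts stage drift using a distant region, and takes each bead's change in position as the local displacement of the gel.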